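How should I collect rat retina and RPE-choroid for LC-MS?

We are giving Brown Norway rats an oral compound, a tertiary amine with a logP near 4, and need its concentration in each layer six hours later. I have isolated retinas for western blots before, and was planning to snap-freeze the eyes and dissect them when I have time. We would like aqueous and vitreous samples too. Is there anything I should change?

A lipophilic amine in a pigmented strain is likely to pile up in melanin, right beside your retina. Thawed layers separate badly, and with a hundredfold concentration difference, one part of RPE-choroid per hundred doubles your retinal result.

Swap the freezing for a short fixation. Right after euthanasia, take roughly 10 µL of aqueous and 6 µL of vitreous with the eye still in its socket, and freeze those. Put the trimmed globe in 2 mL of 10% neutral buffered formalin at room temperature. Take it out at 90 minutes, when it is firm but not yet brittle. Blot, open at the limbus, remove the anterior tissues and lens, quarter, and clear the vitreous. Ease the retina off, pick away dark specks, and then peel the RPE-choroid. Check cleanliness on sections, since absorbance misses contamination that matters. For extraction, test 4:1 ethanol:water with 100 mM ammonium hydroxide on melanin-bound compound.

Pigmented eyes should retain most of their drug, but this hasn't been widely tested. Verify it using fixed versus fresh eyes from the same rats, keeping the posterior layers together. That measures overall loss only.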